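Yeast geneticists naturally assume that warming a temperature-sensitive strain takes the affected protein out of play. Yet a replacement that binds its partner weakly can perform worse in that strain than in one depleted of the original. The heat-damaged protein possibly lingers and keeps the partner occupied.

Biochemists can be caught out too. Mutating the recognition domains of the enzyme DTX2 makes them look essential for modifying a substrate, though the enzyme copes when they are neatly removed. The spoiled domains may misfold or block their surroundings. In each case, an experiment meant to show life without a component still contains it.

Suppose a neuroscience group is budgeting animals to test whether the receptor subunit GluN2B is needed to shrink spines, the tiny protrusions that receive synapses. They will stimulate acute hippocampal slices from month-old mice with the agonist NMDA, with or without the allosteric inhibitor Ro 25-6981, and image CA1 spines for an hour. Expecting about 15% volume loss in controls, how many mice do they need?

Any calculation presumes that the drug mimics absence. But the receptor persists, just as the spoiled domains do and the yeast protein may. It admits fewer ions while continuing to bind agonist. Unlike those examples, this makes the component look less important than it is, because the signal for shrinkage passes through GluN2B's tail and needs no ions. More mice would only lend precision to the mistaken verdict that GluN2B doesn't matter.

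The drug must therefore be settled before the numbers. Ro 25-6981 leaves shrinkage untouched even when it cuts receptor current in half, whereas conantokin-G, which competes with agonist for GluN2B, prevents most of it. The group should apply 2 µM conantokin-G for 40 minutes before recording and throughout, and compare with vehicle 50–60 minutes after NMDA. They can then start with eight or nine mice per group, count each animal once, and adjust for their pilot variance.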